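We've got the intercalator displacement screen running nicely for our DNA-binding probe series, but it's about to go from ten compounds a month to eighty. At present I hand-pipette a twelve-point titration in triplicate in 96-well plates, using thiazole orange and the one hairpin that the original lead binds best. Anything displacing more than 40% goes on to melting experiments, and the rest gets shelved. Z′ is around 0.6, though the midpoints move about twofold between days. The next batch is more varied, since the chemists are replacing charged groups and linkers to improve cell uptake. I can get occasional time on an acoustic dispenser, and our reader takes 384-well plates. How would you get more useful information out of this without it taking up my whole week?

I'd trade the full titrations for more sequences. Changing charges and linkers can shift sequence preference, so one hairpin and a 40% cutoff may shelve your most interesting compounds. The preference may even reverse, since a cationic group in the minor groove can both favor AT sites and clash with guanine amino groups. That won't hold for every analog, especially if the altered group doesn't touch DNA, so include sites the lead rejects.

1. Screen at two concentrations, say 2 and 10 µM, in duplicate against six hairpins: the original, four site variants (single and double GC swaps if the site is AT-rich) and an unrelated control. Eighty compounds fit on six 384-well plates with controls.
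2. Book one acoustic session monthly to prepare sealed, frozen compound plates. Add 30 µL of premix by multichannel, starting with 1 µM hairpin and 2 µM dye, and keep DMSO matched and below 1%.
3. Include dye-only and DNA-plus-dye controls, and titrate the lead on every plate. Reporting results relative to it should absorb much of the drift, as will using one annealed DNA batch and fixing salt and incubation time.
4. Check compounds without DNA for fluorescence, and check hits for absorbance at the assay wavelengths.
5. Titrate and melt only the best ten or so, each on its preferred hairpin, chosen for selectivity as well as strength. Melt a few negatives too, since groove binders can displace dye poorly.

Run ten old compounds first to confirm that the ranking holds and Z′ stays above 0.5. Send some moderate binders for uptake testing as well, because losing charge often costs affinity, and that may be a trade worth making.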